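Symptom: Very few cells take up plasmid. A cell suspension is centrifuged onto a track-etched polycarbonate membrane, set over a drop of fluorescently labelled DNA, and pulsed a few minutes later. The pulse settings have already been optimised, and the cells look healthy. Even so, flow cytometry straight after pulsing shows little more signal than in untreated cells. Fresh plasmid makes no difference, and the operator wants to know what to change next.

Likely cause: The cells have not sealed over the pores. Spinning brings them to the membrane, but a tight seal probably also requires rapid adhesion. Bare, polyvinylpyrrolidone (PVP)-coated and even fibronectin-coated polycarbonate can all deliver very little at this short delay.

Remedy: Change the surface before raising the voltage.

1. Deposit about 12 nm of alumina by atomic layer deposition at 90 °C. Start with 200 nm pores, which will narrow to about 176 nm, and about 0.6% porosity.
2. Run coated and current membranes side by side, keeping your pulses and spin-to-pulse delay unchanged. Measure labelled plasmid immediately, and expect far more positive cells on alumina.
3. Watch spare membranes for about five hours. Clumping suggests poor adhesion, whereas individually spread cells are a good sign.
4. Reseed a known number of cells, including untreated and pulse-only controls. Measure expression and absolute counts at 48 hours, because viability stains miss detached cells. If counts fall only with plasmid, try less DNA.

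This advice rests on INS-1 cells, and the sealing explanation is inferred, so confirm the benefit in your own line.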